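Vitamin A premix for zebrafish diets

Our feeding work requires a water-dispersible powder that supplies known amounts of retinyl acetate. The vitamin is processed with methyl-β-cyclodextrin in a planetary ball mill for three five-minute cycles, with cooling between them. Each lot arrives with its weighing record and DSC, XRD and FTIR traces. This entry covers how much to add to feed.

Retinyl acetate melts at around 60 °C and degrades readily, yet this premix has undergone energetic impacts. Cooling pauses cannot remove heating at the contact points, so the weighing record may overstate potency. The extent is uncertain for this formulation and must be measured.

1. Quantify intact retinyl acetate by HPLC in several fresh samples under dim light. Do this before reading the traces, because damaged premix can give the signals expected of inclusion.
2. Analyze unmilled ingredients alongside, to reveal losses caused by extraction itself.
3. Express loading as vitamin mass per premix mass, and divide by the recipe value on the same moisture basis. This gives the lot's recovery.
4. Investigate poor recovery with longer extraction and equipment rinses, since trapped or adhering vitamin can be mistaken for degradation.
5. Replace badly depleted lots, comparing freeze-dried and spray-dried preparations by assay. Simply adding more would feed the fish extra cyclodextrin and any decomposition products.
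6. Divide the required vitamin mass by the accepted lot's measured loading, and add that much premix, so that each diet receives its intended amount.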